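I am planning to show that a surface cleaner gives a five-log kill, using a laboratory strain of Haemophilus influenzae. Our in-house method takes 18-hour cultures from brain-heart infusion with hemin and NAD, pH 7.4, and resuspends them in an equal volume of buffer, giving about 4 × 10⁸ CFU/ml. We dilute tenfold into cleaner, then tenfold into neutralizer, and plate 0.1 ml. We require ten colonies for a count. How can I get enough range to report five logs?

Your counting floor is 1,000 CFU/ml in the cleaner, so five logs requires 10⁸ there and 10⁹ in the suspension. You currently reach about 4.6 logs.

Concentrating the pellet would also concentrate dead cells, which can consume disinfectant. I would first improve the live yield. H. influenzae acidifies its medium overnight, yet grows well from pH 9.0. Expect that start to give about fourfold more viable cells at 18 hours than one near 7.5, adding roughly 0.6 log.

1. Titrate broth to pH 7.5, 8.5 and 9.0 with NaOH after autoclaving, then filter it.
2. Add 10 µg/ml hemin and 2 µg/ml NAD just before seeding equally. Do not supplement with ornithine.
3. Shake at 37 °C in 5% CO₂ and plate at 18 hours, on three occasions, since the benefit is not established across strains.
4. Choose the highest viable count and confirm that it exceeds 10⁹ CFU/ml after washing.

Wash away the spent broth, and check against your usual cultures that growth pH has not changed sensitivity to the cleaner.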